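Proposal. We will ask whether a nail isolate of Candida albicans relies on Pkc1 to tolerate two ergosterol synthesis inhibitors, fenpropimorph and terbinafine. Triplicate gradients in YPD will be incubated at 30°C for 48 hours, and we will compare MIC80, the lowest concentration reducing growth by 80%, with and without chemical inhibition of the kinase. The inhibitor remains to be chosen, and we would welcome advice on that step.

Review. Your aim reads as one test, but it involves two distinct mixtures. Drugs grouped by their biological effect can be chemically quite different, and an added inhibitor may leave one working while undermining the other. A difference between mixtures then passes for a difference in how cells cope.

The natural pick, the relatively selective cercosporamide, invites just this error. It enhances fenpropimorph but can leave terbinafine unenhanced, even though genetic evidence implicates Pkc1 in tolerating it. Its reported protection of hypersensitive mutants from terbinafine suggests inactivation, which remains a hypothesis. You could come away with an attractive but false account in which Pkc1 matters at only one step of sterol synthesis.

I recommend choosing the inhibitor separately for each drug. Use staurosporine for terbinafine. For fenpropimorph either is suitable, and agreement between the two would strengthen the claim. Set doses by titrating each inhibitor alone to the highest level that keeps about 90% of growth, covering roughly 5 to 1,000 ng/mL for staurosporine. Include antifungal concentrations that alone inhibit by less than half, and express blank-corrected readings relative to the matching antifungal-free control.

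Budget for genetic confirmation, given staurosporine's many targets. Finally, state that each pairing will be inspected for improved growth at inhibitory antifungal concentrations, and that any showing it will be repeated with another inhibitor.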